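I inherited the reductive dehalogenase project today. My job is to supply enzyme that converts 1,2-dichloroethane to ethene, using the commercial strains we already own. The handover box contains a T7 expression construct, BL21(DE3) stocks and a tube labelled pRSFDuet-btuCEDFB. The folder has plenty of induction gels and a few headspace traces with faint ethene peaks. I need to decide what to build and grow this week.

Those peaks come only from enzyme with cobalamin and both iron-sulfur clusters installed, so the gels cannot guide me. I will start by moving the gene under trc into DH5α, which can comfortably beat BL21(DE3) on native B12 uptake alone. Does that make the T7 uptake plasmid useless? I should not assume so, since this high-copy helper can about double loading and activity without T7 polymerase. It goes in too. Neither benefit is widely tested, so I will measure ethene per amount of cells across hosts with matched plasmids, and against empty pRSFDuet.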